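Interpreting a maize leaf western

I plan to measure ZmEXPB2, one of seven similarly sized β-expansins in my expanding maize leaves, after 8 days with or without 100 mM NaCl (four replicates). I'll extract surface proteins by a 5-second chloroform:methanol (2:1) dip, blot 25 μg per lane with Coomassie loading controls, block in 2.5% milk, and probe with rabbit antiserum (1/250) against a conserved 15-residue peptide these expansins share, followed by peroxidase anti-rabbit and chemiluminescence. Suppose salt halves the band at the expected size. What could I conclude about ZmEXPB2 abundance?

If I ended up reporting that salt halves ZmEXPB2 and was wrong, despite even Coomassie staining, where would the mistake have entered? Coomassie tells me how much protein I loaded, but nothing about which proteins make up the band, so I need to look at the antibody.

My first thought is that crude antiserum at 1/250 might bind unrelated leaf proteins. To explain the result, one would have to run at the expansin size, supply much of the signal and fall with salt. That is possible, though less likely than a real expansin signal if the band is discrete. Preimmune serum and competition with the peptide would check it.

Even a perfectly specific antiserum leaves a bigger problem, because I chose a peptide that all seven β-expansins share. They are similar in size, so whichever ones I extract will run together, and the band will report their sum. To read it as ZmEXPB2, I would need that isoform to dominate the signal, and I have no evidence that it does. Suppose it supplies a fifth of the control signal. It could stay constant while the others fall by about 60%, or double while they fall by about 90%, and either would halve the band. It could also vanish altogether. Related expansins are often regulated differently, so this ambiguity is realistic, and peptide competition would not resolve it because all seven would be blocked together.

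I could therefore conclude that salt roughly halves the combined β-expansin immunoreactivity per unit of protein in this surface extract, provided the chemiluminescence is in its linear range. I could not say whether ZmEXPB2 itself fell, stayed level or rose. For that, I would use targeted mass spectrometry of peptides unique to ZmEXPB2, or an antibody against a unique epitope, tested against the other six.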